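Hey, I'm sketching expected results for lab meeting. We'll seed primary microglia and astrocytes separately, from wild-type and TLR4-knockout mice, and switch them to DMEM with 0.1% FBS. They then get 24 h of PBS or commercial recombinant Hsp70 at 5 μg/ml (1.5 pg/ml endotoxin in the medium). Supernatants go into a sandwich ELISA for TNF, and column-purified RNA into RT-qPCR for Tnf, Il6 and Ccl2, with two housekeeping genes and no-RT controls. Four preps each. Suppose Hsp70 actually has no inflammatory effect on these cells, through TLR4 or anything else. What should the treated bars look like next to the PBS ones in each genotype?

If Hsp70 itself does nothing, any rise would have to come from something added with it. The obvious candidate is endotoxin, which would raise the wild-type bars and leave the knockouts flat, just as a real TLR4 ligand would. So the question is whether you have enough to matter.

You have 1.5 pg/ml in the medium, or roughly 0.015 EU/ml. Primary microglia generally need something like tens to hundreds of pg/ml of LPS to give a clear cytokine response, and routine stimulations use 10 to 100 ng/ml. Mouse astrocytes are less responsive still. Your 0.1% FBS also supplies very little LPS-binding protein or soluble CD14, which help cells detect traces of LPS. I wouldn't expect that much endotoxin to move either readout at 24 h.

For the ELISA, that leaves TNF low or below the detection limit in both treatments. For the qPCR, Tnf, Il6 and Ccl2 should sit at about onefold relative to their own PBS controls, with ordinary scatter among the four preps, probably widest for transcripts that are barely expressed at rest. Resting levels may differ between microglia and astrocytes, and somewhat between genotypes, but each treated group shares its control's baseline.

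Draw the Hsp70 bars level with the PBS bars, within error, for TNF protein and all three transcripts, in both cell types and in both wild-type and TLR4-knockout cells.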